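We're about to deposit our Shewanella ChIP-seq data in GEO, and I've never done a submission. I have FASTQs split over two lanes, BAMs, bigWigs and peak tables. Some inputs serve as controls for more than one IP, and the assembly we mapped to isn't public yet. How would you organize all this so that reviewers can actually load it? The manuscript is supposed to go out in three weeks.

Submit the assembly to GenBank today, because it is the likeliest delay, and aim to upload to GEO this week. Reviewers can't see a held assembly, so also include the exact FASTA you mapped to and its GFF as GEO supplementary files. Contig names must match those in your tracks and peaks.

Make one Series using GEO's high-throughput sequencing spreadsheet, with one sample per library. List both lanes' gzipped FASTQs on that sample's row, and fill in the paired-end section if relevant. Enter each input once as its own sample, then name it in the description of every IP it controls.

The bigWigs and peaks, ideally as narrowPeak or BED, are your processed files. Leave out the BAMs, which can be regenerated. Record software versions, normalization and assembly name, and add a short README pairing IPs with inputs. Transfer the files by FTP with MD5 checksums, then submit the spreadsheet. GEO passes the reads to SRA for you.

Allow a week or two for curation and corrections. Set a release date well beyond review, then generate a reviewer token and put it in the manuscript with the accession. Reviewers generally can't reach private raw reads with that token, so have a colleague load just the FASTA, GFF, bigWigs and peaks into IGV before you upload.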